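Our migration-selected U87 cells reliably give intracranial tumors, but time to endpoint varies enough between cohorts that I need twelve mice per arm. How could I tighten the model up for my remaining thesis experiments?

Shifts between cohorts usually come from the cells, so start with one large, mycoplasma-tested bank, which also limits drift in your selected phenotype.

- Thaw a fresh vial per cohort, harvest at the same passage and about 70% confluence, and inject within an hour, resuspending between mice.
- Keep the surgeon, coordinates, cell dose, and mouse age and sex constant. Inject 2 to 3 µL at 0.5 to 1 µL/min, wait five minutes and withdraw slowly to limit reflux.
- Randomize on day-seven bioluminescence or MRI, with preset exclusions and blinded endpoint scoring.
- Include every arm in each cohort and analyze with cohort as a block.
- If the line is uncloned, leftover parental-like cells could vary between batches and dominate tumors despite stable migration. Before attributing results to the selected cells, find a DNA-content or copy-number marker and compare their share of the inoculum and each tumor.

Recalculate power from your existing within-cohort variation first. If that is small, blocking alone may get you below twelve, and if it is large, concentrate on injection technique.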